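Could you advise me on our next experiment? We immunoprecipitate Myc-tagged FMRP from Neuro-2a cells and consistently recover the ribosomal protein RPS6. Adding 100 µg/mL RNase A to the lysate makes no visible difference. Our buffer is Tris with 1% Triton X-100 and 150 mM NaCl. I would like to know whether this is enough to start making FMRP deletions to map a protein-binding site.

Hold off on cloning, because an RNA tether buried in a compact particle could have survived your treatment. Bring lysate to 150, 450 and 600 mM NaCl, then incubate each with and without your usual RNase dose. Pull down all six samples and compare RPS6/FMRP between treated and untreated tubes at matching salt.

If RNase lowers that ratio only at high salt, you have evidence of a shielded RNA tether. If salt itself strips RPS6, try an intermediate concentration. Mapping becomes reasonable if binding persists throughout, although direct contact would remain unproven.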